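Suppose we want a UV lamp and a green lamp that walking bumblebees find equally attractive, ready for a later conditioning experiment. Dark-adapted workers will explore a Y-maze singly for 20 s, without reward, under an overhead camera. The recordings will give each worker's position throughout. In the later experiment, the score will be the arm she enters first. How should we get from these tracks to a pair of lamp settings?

The usual approach is to equalise time in the two arms, but a total discards the order of visits. A bee enters, stays and leaves, so for each colour:

total time = number of entries × mean stay.

Equal totals therefore require only that

UV entries / green entries = mean green stay / mean UV stay.

Nothing here fixes which entry comes first, or how time divides over a shorter window. Indeed, in walking honey bees, time-matched UV gets only about a third of first entries and overtakes later.

That is not established for bumblebees, so recover what the totals discarded. Rescore the calibration tracks for first entry and, separately, occupancy at each second. A balanced proportion has standard error 0.5/√n, so 70 to 100 workers put a 2:1 bias about three standard errors from one half.

If both measures are balanced, keep the settings. Otherwise, measure first entries at several intensity ratios and take the one that splits them evenly. Either way, confirm in fresh workers, and judge later learning against controls given the same light exposure.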